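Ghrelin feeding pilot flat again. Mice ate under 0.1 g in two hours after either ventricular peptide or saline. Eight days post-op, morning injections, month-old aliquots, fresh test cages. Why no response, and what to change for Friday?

The fresh test cages are my first suspect, since novelty plus injection stress can override ghrelin. Under 0.1 g is normal after morning saline, so keep that timing. A working dose should give roughly 0.3 g or more.

1. Test in the home cage with its old bedding. Handle and mock inject daily until Friday, avoid anesthesia, and put a weighed pellet of familiar chow on the floor. Leave the mice fed, and check that they have regained their preoperative weight.

2. Replace the peptide. A month frozen is often fine, but ghrelin loses its essential acyl group with warmth, repeated thawing or alkaline pH. Confirm that you have acyl ghrelin, dissolve a new vial, and keep it on ice in low-binding tubes. Give about 1 microgram in 1 microliter over a minute, leaving the injector in for another minute.

3. Check delivery. Confirm flow and injector projection, and follow a small bubble in the line during infusion. A day or two beforehand, try about 100 ng of angiotensin II. Prompt drinking supports placement, although the test is less dependable in mice than in rats.

On Friday, weigh food at 30, 60 and 120 minutes, and give a few mice the same ghrelin intraperitoneally at about 1 mg/kg. If only those eat, check the cannulas with dye. If none eat, suspect lingering stress and habituate for another week.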